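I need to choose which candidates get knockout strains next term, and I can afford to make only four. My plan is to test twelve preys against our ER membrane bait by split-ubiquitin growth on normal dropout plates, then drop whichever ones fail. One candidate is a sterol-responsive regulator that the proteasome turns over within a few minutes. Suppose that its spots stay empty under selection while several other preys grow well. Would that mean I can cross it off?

Thinking it through, I could be discarding a real partner. The other preys would show that my bait works, but they would say nothing about whether enough of this regulator survives. Tco89 with the short-lived Rts3 is blank on normal plates in NMY51, yet gives a signal with MG-132, DMSO and SDS, probably because Rts3 is protected. I have to find out whether that extends to my pair.

I will make selective and growth-control SD with 75 µM MG-132, 0.5% DMSO and 0.003% SDS, plus a plain set and a set with just DMSO and SDS. The pair and control preys go on all three for three days at 30°C, and I will blot both fusions.

Specific growth only on the complete mixture, with more regulator on the blot, would support masking by degradation. Growth with just the additives would implicate them, and a growing negative control would mean background. Without extra regulator, growth would suggest another drug effect and a blank would settle nothing. The candidate stays on my list until I have that comparison.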